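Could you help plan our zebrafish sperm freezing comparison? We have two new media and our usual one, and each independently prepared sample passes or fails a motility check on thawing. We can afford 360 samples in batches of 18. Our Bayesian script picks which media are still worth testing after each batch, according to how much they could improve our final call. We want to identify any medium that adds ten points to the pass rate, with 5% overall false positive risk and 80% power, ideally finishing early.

Settle how long all three media stay in before you tune when to finish. Expected-loss dropping can exceed your 5% even if you use all 360 samples. A plausible but unproven reason is that your usual medium could be shelved after a bad run, making both rivals look better permanently.

Simulate 360 samples analyzed once. If power is short or there is no slack below 5%, reconsider the number or margin. Then run your script to 360 with all media at your usual pass rate. Try first looks at 18, 36, 54 and so on, until at most 5% of simulations recommend either new medium. Test power there with a realistic improvement.

For both scenarios, save every look's best call and the largest expected increase in its probability of being correct from one more batch. Finish when that increase is at most C/Q, batch cost divided by the loss from a wrong call. Scan C/Q over the saved runs, choose the largest value meeting both requirements, and confirm it with 5,000 new simulations each.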